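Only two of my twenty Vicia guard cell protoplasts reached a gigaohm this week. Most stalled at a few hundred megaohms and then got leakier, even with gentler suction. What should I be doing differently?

My best bet is residual or regrowing wall, which gentler suction won't fix. Split your next preparation between the usual digestion and 30 and 60 minutes longer, wash thoroughly, and keep the cells on ice. Calcofluor staining will show leftover cellulose. If clean cells get more fragile with longer digestion, cut the enzyme instead and include 0.5% BSA.

Next, check the sealing conditions. Use 5 to 10 mM bath calcium at about pH 5.6, filtered solutions and freshly polished 5 to 10 MΩ pipettes. If cells look slack, lower the bath osmolality by about 30 mOsm.

When resistance stalls, release suction completely, apply −20 to −40 mV and wait a few minutes. Abandon seals that keep falling, and load fresh cells every half hour.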